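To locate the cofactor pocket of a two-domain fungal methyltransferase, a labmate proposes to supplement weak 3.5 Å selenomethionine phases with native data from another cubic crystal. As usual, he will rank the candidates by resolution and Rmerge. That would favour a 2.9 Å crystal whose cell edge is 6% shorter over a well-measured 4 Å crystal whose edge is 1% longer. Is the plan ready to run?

His ranking could leave him without a buildable map. In one cubic two-domain system, averaging across crystals succeeds with a poorer-resolution partner 1–2% different in edge, but reportedly fails with a sharper one about 6% shorter. He should start with the 4 Å crystal, after confirming non-isomorphism and strong outer-shell signal. Matching runs with the sharper partner and with none will show whether his enzyme agrees. If the close cell gives the best connectivity, he should place each domain's averaged density in the 2.9 Å crystal by molecular replacement and model the pocket there.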